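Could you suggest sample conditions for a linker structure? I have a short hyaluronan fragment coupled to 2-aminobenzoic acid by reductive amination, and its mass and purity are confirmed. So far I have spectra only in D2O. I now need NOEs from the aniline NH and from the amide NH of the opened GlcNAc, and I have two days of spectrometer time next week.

Most people would use pH 6, as for ordinary hyaluronan, or calculate a compromise of 7.5 to 8 from generic exchange rates. Both are probably too low. The aniline NH seems to exchange by protonation even in mild alkali, while the amide survives more base than those rates predict.

Make pH 9.4 your leading candidate. That value rests on one compound and may move with buffer and temperature, so check it first.

1. Dissolve the conjugate in 95% H2O and 5% D2O.
2. At your NOESY temperature, record 1D spectra from pH 6 to about 10, taking smaller steps above 8.5. Keep going even if other amides fade.
3. Follow each linker NH, and run the NOESY where the weaker one is best. Try cooling if it remains marginal.
4. Assign proton and carbon shifts at that pH and at pH 6.

If the shifts barely differ, you have support for using the structure across that range. If they differ substantially, it may represent only the alkaline form. Keep any unlabeled reducing sugar out of the alkaline buffer, where it can epimerize or degrade.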